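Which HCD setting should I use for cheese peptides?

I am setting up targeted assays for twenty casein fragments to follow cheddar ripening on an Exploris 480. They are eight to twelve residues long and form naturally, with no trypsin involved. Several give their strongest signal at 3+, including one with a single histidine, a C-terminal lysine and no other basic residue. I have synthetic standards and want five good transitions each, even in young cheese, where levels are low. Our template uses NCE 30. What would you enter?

Best answer: Most people would first try 27, 24 and perhaps 21, then keep the winner. For some of your ions, all three may be well above the optimum.

Add up Arg, Lys and His anywhere in each peptide, ignoring the N-terminal amine. If the charge is higher, the ion is overcharged. Your example qualifies despite its terminal lysine. A proton without a basic side chain to hold it probably drives cleavage at very low energy, so expect a possible optimum in the mid-teens, while the 2+ form may prefer about ten units more. For ions that are not overcharged, begin at 26 to 30.

Wanting five transitions is no reason to aim higher. Several specific fragments can be strong at half the default energy, and pushing until the precursor disappears can destroy the longest ones.

Then measure it:

1. Infuse the standards in pools with no shared isolation windows, taking overcharged ions first.
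2. For every charge state, cover NCE 4 to 42 in increments of 2, acquiring five scans per value in shuffled order.
3. Remove precursor-derived peaks and keep fragments of three or more residues.
4. Average the repeats and rank the fragments at each energy. Pick the energy where number five is highest in absolute intensity.
5. Check that this signal drops on either side, and divide it by the fifth-ranked intensity at NCE 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, is a clear benefit.
6. Verify the dominant charge state by LC-MS and collect reference spectra at your chosen energies.

The ten-unit gap rests on little evidence, so let the sweep decide, and include the other ions, since some will benefit too. Repeat it if you change instruments. These individual settings will not transfer to wide-window DIA, where many precursors share one energy.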